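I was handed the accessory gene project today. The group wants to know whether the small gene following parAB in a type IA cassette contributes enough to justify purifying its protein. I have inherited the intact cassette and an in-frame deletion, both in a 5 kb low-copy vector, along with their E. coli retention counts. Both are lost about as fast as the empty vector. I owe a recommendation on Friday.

I can't judge the deletion until the intact cassette works. ParB may be spreading from parS and silencing backbone genes, hiding any difference. I'll recommend rebuilding both cassettes between lac operators, leaving replication and selection genes outside, and adding lacIq to the vector. That last part is essential, because the operators need plentiful bound LacI to obstruct ParB. Then I'll remeasure retention without inducer. Since this fix is only lightly tested, I'll run both cassettes and the empty vector with and without lacIq. The purification decision should wait for those counts.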